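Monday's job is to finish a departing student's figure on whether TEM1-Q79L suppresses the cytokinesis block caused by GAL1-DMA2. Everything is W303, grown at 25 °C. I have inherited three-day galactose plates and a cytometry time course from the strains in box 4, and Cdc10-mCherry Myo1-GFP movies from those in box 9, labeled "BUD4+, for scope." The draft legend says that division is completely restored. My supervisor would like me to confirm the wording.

The label on box 9 tells me that the filmed cells make full-length Bud4, while box 4 presumably has W303's truncation. That matters here. Hyperactive Tem1 can restore septin clearance and proliferation with either allele, yet restore division by cytometry only with the truncation. I cannot read these panels as one result.

I will verify the alleles and complete a set of eight identically tagged strains: wild type, GAL1-DMA2, TEM1-Q79L and the double, each with both alleles. A bud4 deletion is no shortcut, because it lets septins clear by itself.

All eight get plates and cytometry, with uninduced controls. Galactose goes in 30 minutes before G1 release, and I will follow 1C and 4C into the second cycle. I will film the BUD4+ four and the truncated GAL1-DMA2 pair at two-minute intervals, counting collars that vanish without splitting as cleared.

Once I have confirmed the block in both backgrounds, the legend will state clearance, constriction, division and growth for each allele. Three-day colonies cannot tell me that division happened on time.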